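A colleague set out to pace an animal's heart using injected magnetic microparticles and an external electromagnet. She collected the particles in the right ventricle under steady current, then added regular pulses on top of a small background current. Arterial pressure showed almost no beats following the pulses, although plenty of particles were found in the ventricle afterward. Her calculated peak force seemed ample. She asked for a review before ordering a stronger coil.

The background current should be removed before any equipment is bought. It explains both the good retention and the poor pacing. The heart appears to respond to the quick deformation caused when loosened particles hit its wall. Particles held there continuously just push harder with each pulse, so neither a large calculated force nor a high ratio of peak to background shows that a waveform will work.

She should collect as before, continuing for 30–60 seconds after injection. She should then apply square pulses of 30–60 ms, starting at twice the collection current, with zero current for the remaining, much longer part of the cycle. A brief gap is unlikely to do. She should measure the current to confirm that it reaches zero, and use a low-coercivity core so that the field vanishes with it.

Some particles will wash away, which is the price of capture. The impact explanation is an inference, but the diagnosis is testable. If changing waveforms without reinjecting brings synchronized pressure beats, her original waveform was at fault.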